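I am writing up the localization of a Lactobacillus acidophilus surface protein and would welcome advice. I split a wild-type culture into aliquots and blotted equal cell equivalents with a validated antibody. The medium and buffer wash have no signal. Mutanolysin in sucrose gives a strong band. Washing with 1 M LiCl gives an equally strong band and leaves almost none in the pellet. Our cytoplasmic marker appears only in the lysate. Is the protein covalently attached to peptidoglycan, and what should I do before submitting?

You can report that it is not covalently bound to the wall. Fractionation becomes ambiguous when a protein withstands the washes and emerges only after wall digestion. Both covalent attachment and tight non-covalent binding produce that behavior, so separating them takes a sortase-null strain, a sorting-motif mutant or chemical analysis.

Your protein, however, comes off in LiCl. That treatment does not break a covalent link to peptidoglycan, and the nearly empty pellet shows that the result applies to most of the protein. The blank buffer wash shows that salt was responsible, while the cytoplasmic marker argues against leakage. The mutanolysin band is expected, since digestion destroys the surface on which the protein sits.

Go ahead with the usual write-up. Present the medium, buffer wash, salt wash, washed pellet and digest together, with the marker blot beneath them. Give the wash conditions and loading in the legend. Then state that the protein is non-covalently associated with the cell surface and extractable with 1 M LiCl. This conclusion requires no additional strains.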